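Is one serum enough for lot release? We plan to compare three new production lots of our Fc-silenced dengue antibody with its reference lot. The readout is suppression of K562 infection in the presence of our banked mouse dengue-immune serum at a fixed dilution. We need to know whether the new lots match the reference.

Yes, one is enough. Extra sera matter when you are eliminating different candidates, because in dengue-infected, interferon-receptor-deficient mice an antibody can fail with one enhancing serum and protect with another. You are comparing lots of the same antibody, so identical conditions are just what you need.

Run full dilution curves beside the reference on each plate, with serum-only and nonbinding controls. Check that the curves are parallel and calculate relative potency. Stay with your banked serum, and pass the lots that meet your established limits.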